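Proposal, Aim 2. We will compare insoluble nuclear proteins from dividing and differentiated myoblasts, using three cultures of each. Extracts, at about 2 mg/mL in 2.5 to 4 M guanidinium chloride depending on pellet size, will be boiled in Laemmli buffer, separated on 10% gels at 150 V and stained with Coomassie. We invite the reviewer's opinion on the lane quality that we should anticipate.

Review. The extraction agent travels with the sample into a method it interferes with, and its amount varies. Reviewers often reject such pairings outright. However, interference concentrated at the start of a separation need not destroy it, if the analyte can get clear and the residue is then taken away.

Here the authors will see guanidinium precipitate dodecyl sulfate in the wells. As written, with unequal salt and the deposit left in place, they risk distorted lanes that could be mistaken for effects of differentiation, or for proof that the protein was lost. Enough SDS-coated protein probably enters early to give a pattern, although the evidence is thin and does not support absolute quantification.

I would not require cleanup, because these extracts give resolved Coomassie lanes at about 3 M guanidinium when suitably handled. Bring all six to that value. For volume V at molarity C, add V(3 − C)/5 of 8 M stock to weaker samples or V(C/3 − 1) of water to stronger ones, and correct the loads accordingly. Boil four parts with one part 5× buffer. Start at 80 V, and wait for both precipitate in the wells and dye in the stacking gel. Then stop the current, flush the wells, replace the gel compartment's running buffer and finish normally.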